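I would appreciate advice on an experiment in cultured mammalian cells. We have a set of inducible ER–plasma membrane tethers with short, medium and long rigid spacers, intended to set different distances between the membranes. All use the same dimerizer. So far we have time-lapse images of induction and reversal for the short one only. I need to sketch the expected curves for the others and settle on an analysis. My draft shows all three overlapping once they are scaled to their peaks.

Redraw them so that each longer spacer rises earlier, falls later and ends higher, even after scaling. Expect larger contacts in similar numbers. Sharing a dimerizer does not make the curves coincide, because spacer length also changes persistence and reversibility. Arguing from effective concentration would reverse the true ranking.

The evidence covers only three rigid lengths, with estimated gaps of roughly 9 to 23 nm, so measure the size of your own effect.

1. Hold stimulus and expression constant, since overexpression also enlarges contacts.
2. Segment the plasma membrane partner by top-hat filtering and Otsu thresholding, omitting pre-existing intracellular puncta. Extract area fraction A, size and density.
3. Fit induction to A(t) = A₀ + ΔA(1 − exp(−k_on·t)).
4. Fit reversal to A(t) = P + (A_peak − P)exp(−k_off·t), with P unconstrained.
5. Compare half-times, ln2/k, and residual fractions, (P − A₀)/(A_peak − A₀).

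Allow many minutes for optical reversal and hours for drug washout, extending the recording until the longest tether levels off. Describe any remainder as persisting within that window.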